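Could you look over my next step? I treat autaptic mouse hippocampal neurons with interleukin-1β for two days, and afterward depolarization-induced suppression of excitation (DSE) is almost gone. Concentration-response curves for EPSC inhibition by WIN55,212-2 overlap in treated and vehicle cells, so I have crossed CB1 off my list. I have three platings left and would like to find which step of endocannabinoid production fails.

Put CB1 back on your list. WIN is so efficacious that its maximum, and even its EC50, can look normal despite impairment that nearly eliminates DSE. Spare receptors probably contribute.

Spend the platings on weaker agonists, comparing treated and vehicle sister cultures.

1. Apply 2-AG at about 0.1–10 µM, extending the range until both curves plateau. This bypasses production.
2. Apply the partial agonist THC at 0.01–1 µM. It needs most of the receptors, so it exposes losses early. Stimulate at 0.1 Hz, since faster rates weaken its effect, and match that rate for WIN.
3. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50s and maxima.
4. If 2-AG is weaker, retest a submaximal concentration in 1 µM JZL184, which should prolong DSE. A persisting deficit argues against faster breakdown.

Weaker 2-AG and THC responses mean reduced CB1 function, though not necessarily fewer receptors. Pursue production if all three agonists work normally. Evidence for this masking is limited and varies between labs, so let your own curves decide.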